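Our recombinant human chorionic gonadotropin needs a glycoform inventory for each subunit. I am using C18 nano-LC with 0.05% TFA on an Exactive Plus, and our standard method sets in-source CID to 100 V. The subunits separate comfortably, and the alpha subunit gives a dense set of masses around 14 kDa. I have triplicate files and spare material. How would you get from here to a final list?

First look for satellites 113.993 Da above strong peaks. Despite your 100 V, TFA adducts may remain abundant. Reacquire using All Ion Fragmentation at 10 eV, which acts in the collision cell and can remove roughly nine-tenths of them. Since you have separation to spare, also change completely to 0.05% difluoroacetic acid, because a blend still forms TFA adducts. This advice rests on limited evidence, so verify against runs without cell activation that satellites shrink and sialic acid loss (291.095 Da) does not grow. Then list the clean isotope patterns found in every replicate.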